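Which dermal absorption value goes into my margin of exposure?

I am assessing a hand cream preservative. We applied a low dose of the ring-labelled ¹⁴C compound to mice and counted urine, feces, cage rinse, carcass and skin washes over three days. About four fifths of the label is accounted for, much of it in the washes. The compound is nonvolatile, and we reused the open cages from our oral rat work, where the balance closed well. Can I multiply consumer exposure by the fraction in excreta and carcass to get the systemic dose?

Best answer: Your cages were open, and their suitability was established only for orally dosed rats. Mice can metabolize even a nonvolatile, ring-labelled compound to ¹⁴CO₂ when rats barely do. Exhaled label was absorbed, and at a low dermal dose it can be roughly a quarter of the uptake. Missing that much would inflate your margin of exposure by a third.

Report your fraction as a lower bound, which makes the margin an upper bound. Don't scale it up, because the evidence is thin and supplies no correction factor. Oral mouse data cannot cap the loss, and your missing fifth need not all be CO₂.

For a usable value, repeat the low dose with mice housed singly in sealed, flow-through glass chambers, protecting the site from grooming. Pull outgoing air through two isopropanol traps and then two 1 N NaOH traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily. Add the exhaled label to excreta, rinse and body contents, list washed dose-site skin separately, and recalculate the systemic dose.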